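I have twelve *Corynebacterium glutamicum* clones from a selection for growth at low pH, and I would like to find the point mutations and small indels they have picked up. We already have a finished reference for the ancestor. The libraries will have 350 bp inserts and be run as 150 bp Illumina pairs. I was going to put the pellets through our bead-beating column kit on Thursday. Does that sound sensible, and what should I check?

Yes, go ahead with your kit. Extraction from this species becomes awkward when you need long molecules, since beads can chop the DNA to 2–8 kb and detergents by themselves do not release it. For a long-read library, I would suggest Zymolyase, a yeast-lysing preparation that also has protease activity, in a blend of detergents with DTT. Your inserts are 350 bp, however, so library preparation will cut the DNA far smaller than the beads do.

1. Extract all twelve clones and your stock of the ancestor with the normal settings. The ancestor will reveal differences from the reference that predate selection.
2. Include the RNase treatment and elute in a buffer that suits the library kit.
3. Measure concentration with a fluorescent dye and assess purity by absorbance. A gel smear at several kilobases is acceptable.
4. Aim for roughly 50-fold coverage or more per clone.
5. Map the reads, call variants and remove those shared with the ancestor. Confirm any that you plan to pursue by PCR and Sanger sequencing.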